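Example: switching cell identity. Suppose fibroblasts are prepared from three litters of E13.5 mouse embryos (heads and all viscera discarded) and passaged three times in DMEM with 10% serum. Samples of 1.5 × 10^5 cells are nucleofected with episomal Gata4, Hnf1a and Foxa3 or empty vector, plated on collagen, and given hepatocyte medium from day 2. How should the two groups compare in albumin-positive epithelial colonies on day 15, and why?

Let's follow everything that could become an albumin-positive colony, starting at the embryo. At E13.5 the liver is full of hepatoblasts, which already make albumin and could pass for converted cells if we carried them over. However, the liver is large, red and easy to remove, and it leaves with the other viscera. Any stray cells then face three passages in plain serum-containing DMEM, where fibroblasts outgrow them and hepatic character is poorly maintained. Some skin epithelium may come along, but it doesn't make albumin.

Next we divide the cells for nucleofection. Any surviving hepatoblasts go into both groups and meet the same collagen and hepatocyte medium. To erase the difference, they would have to form colonies at least about as often as fibroblasts convert, which is unlikely after this preparation and would show on the empty-vector plates.

Now we follow the fibroblasts. Some die from the pulse, some receive too little of one factor, and many lose the plasmids before their identity changes. In a small minority, Foxa3 and Gata4 open liver regulatory regions and Hnf1a helps activate the hepatic genes. Those cells become epithelial, make albumin and divide into colonies. The losses lower our yield without changing the direction of the comparison. Empty-vector cells have no such trigger, and collagen and medium alone won't supply one.

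Finally, most albumin is secreted, but enough remains in the secretory pathway to stain. Albumin taken up from serum might add background in both groups, but it would not create compact epithelial colonies.

On day 15 we should therefore see a modest number of albumin-positive epithelial colonies with Gata4, Hnf1a and Foxa3, and none or almost none with empty vector, because the factors convert a small fraction of the fibroblasts into hepatocyte-like cells.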